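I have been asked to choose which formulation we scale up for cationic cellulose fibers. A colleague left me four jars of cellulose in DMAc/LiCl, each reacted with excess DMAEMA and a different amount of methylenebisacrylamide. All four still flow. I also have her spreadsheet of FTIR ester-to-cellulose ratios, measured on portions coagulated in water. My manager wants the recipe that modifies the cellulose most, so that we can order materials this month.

Normally I would pick the highest ratio, but that could reward whichever recipe makes the most microgel. Crosslinked PDMAEMA forms particles of around 30 µm, and coagulation locks them into the cellulose beyond the reach of washing. They could contribute nine tenths of the ester signal. Their share may differ between jars, so I cannot rescue the ranking with one divisor.

I need to return to the liquids. I will bring 20 mL of each to 100 mL with dry DMAc/LiCl at 6.6 wt% LiCl, spin at 1,450 × g for ten minutes, and filter the supernatant on a 10–16 µm sinter. Then I can coagulate the filtrate in water, soak it for five days with changes every other day, and vacuum-dry it to constant weight.

I will rank these solids by I(1724)/I(897), listing washed, dried pellet weights alongside. A pellet with a cellulose band at 897 cm⁻¹ would make me distrust that jar's position. Even the new ranking will not prove bonding, but the order should wait for it.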